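Virulence databases are meant to reveal which disease-associated genes a bacterium carries. Yet a routine search can overlook ail throughout a collection of Yersinia enterocolitica carriers while finding other genes normally. The database's copy probably differs too much from this species' version.

Oligothiophene dyes are meant to reveal amyloid in brain sections. They light up plaques in one inherited prion variant but can leave genuine cores dark in another, possibly because the filaments fold differently. In both cases, success with one form is no assurance about the next.

Exercise

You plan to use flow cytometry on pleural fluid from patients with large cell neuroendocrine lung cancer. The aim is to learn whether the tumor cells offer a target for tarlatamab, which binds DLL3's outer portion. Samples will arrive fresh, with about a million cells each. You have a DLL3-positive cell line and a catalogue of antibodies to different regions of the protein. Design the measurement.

Solution

Any antibody samples just one small region, so variants lacking that region will look like empty cells. The antibody corresponds to the database entry or dye, the cell line to the form successfully detected, and each patient's DLL3 to a form still untested. A poor choice could make you dismiss tumors that the drug can bind.

The analogies cannot say which region is vulnerable. That clue comes from small cell lung cancer, where sparse evidence suggests that altered splicing leaves circulating tumor cells negative for DLL3's cytoplasmic tail despite a response to tarlatamab. Whether this happens in your samples needs checking.

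Stain unpermeabilized cells with a validated extracellular antibody, preferably against the drug's site, and save RNA. If you also run a tail stain, record negatives as "cytoplasmic epitope not detected" and sequence the tail-encoding region beside a positive control. Surface staining together with altered splicing would support a false negative.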